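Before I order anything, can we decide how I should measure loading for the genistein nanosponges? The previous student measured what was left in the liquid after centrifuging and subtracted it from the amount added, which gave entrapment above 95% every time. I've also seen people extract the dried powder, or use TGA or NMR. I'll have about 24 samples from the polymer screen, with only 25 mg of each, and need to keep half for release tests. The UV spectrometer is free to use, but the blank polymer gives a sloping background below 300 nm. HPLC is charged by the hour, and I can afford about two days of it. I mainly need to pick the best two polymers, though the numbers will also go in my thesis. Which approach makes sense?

Extract the dried powder and measure it by HPLC. That measures the drug actually in your product, separates it from the polymer background, and should fit your two days. The subtraction method counts undissolved genistein as entrapped, which probably explains the constant 95%. TGA suffers from overlapping decomposition, and NMR is awkward with insoluble polymers.

Weigh two 4 mg portions per sample on a balance reading to 0.01 mg, leaving spare for repeats. Sonicate each in 2 mL methanol for 20 minutes, centrifuge, extract twice more, and make the pooled extracts up to 10 mL. Dilute into your calibration range with mobile phase. Start with a C18 column, 60:40 methanol and 0.1% aqueous formic acid, 1 mL/min and 260 nm. At ten minutes each, 48 injections take eight hours, leaving time for setup, standards and controls.

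Prepare everything before the clock starts, including polymer blanks, spiked blanks and a further extraction of a few residues, using DMSO to check that nothing remains. Read some extracts on the free UV too, since blank-corrected readings could handle repeats if they agree with HPLC.

Report loading as drug mass per dry powder mass. Extraction also counts free crystals, so choose your two polymers on release as well, and check the finalists by XRD or DSC before calling the drug encapsulated in your thesis.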